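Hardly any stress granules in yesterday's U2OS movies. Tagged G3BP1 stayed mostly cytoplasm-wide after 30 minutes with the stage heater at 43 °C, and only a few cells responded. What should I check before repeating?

Check the temperature of the medium where you image, because the cells probably never reached 43 °C. A stage heater can leave them several degrees below its setting, especially with an unheated oil objective drawing heat away, and warming up can consume much of your 30 minutes.

Put a fine thermocouple against the glass in a dummy dish, with the same volume, lid and objective. Preheat the chamber and objective heater for an hour, within the objective's rated temperature, or use a dry lens. Start by swapping in prewarmed medium, and time from when the glass reaches 43 °C. Use 20 mM HEPES if you have no CO2.

Alongside, give one dish 0.5 mM sodium arsenite for 30 to 60 minutes at 37 °C, which should produce granules in nearly every cell. Put another, sealed, in a 43 to 44 °C water bath for 30 to 45 minutes and fix immediately, since granules dissolve during recovery. If both work, the stage is your problem. If only arsenite works, try 44 to 45 °C on fresh cells, as earlier heating makes them tolerant.

If neither works, stain for endogenous G3BP1 and TIA1, including in untagged cells. Granules there would implicate your reporter. For the repeat, use cells at 50 to 70% confluence with modest expression.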